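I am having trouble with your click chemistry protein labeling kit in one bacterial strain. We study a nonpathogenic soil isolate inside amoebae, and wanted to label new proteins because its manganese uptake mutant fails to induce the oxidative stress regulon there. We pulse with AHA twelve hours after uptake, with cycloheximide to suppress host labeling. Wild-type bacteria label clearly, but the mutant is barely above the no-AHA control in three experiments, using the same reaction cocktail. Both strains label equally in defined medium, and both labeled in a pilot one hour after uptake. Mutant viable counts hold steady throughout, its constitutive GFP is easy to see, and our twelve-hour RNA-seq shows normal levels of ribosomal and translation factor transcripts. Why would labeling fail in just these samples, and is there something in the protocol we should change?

My best bet is that the labeling works and the mutant is making very little protein by twelve hours, perhaps through manganese starvation or oxidative damage. Your controls argue against faulty chemistry. Arrested cells can still form colonies, retain old GFP and show normal ribosomal transcript levels, since RNA-seq measures relative abundance rather than synthesis. A general shutdown could also explain the missing stress response, without any specific link between manganese and that regulon.

- Test this first by pulsing at 1, 4, 8 and 12 hours, including a complemented mutant. In parallel, use an unrelated reporter in another color (anhydrotetracycline-inducible, say) that works in both strains in culture. Induce separate infections at one and twelve hours, with vehicle controls and viable counts. The early pulse shows that the inducer reaches the mutant. If only the mutant loses its response by twelve hours, that supports arrest independently of AHA.
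- If the mutant does make the reporter at twelve hours, suspect reduced AHA uptake or methionine competition in its compartment. Try 30 minutes in methionine-free medium, then 1 to 2 mM AHA for twice your usual pulse.
- If you measure lysates, wild type may simply outnumber the mutant by then. Load equal bacterial numbers, or measure signal per cell, using anti-GFP because copper can quench GFP.

Keep the click cocktail unchanged, and include chloramphenicol-treated wild type to define the signal without translation. If an inducible reporter isn't available, release the bacteria at twelve hours and pulse immediately and during recovery. Immediate labeling favors poor access, though rapid recovery can mimic it, while a lag favors arrest. In that case, measure the regulon earlier, while both strains still translate.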